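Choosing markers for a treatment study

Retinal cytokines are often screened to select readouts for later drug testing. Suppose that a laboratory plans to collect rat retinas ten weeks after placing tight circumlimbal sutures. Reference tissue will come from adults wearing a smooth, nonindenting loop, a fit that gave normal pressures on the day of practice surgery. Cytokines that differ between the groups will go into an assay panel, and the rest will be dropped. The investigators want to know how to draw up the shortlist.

The shortlist depends first on the pressure history of the reference eyes. A close-fitting loop can bring on hypertension after three to five weeks, regardless of whether eye growth has ended. By harvest, the screen may be comparing sudden with gradual hypertension. Shared responses could cancel, while differences between the two injuries could be mistaken for departures from normal.

Secure the reference group before ranking anything.

1. Tie each sham with generous slack, leaving the exposed nylon visibly raised off the conjunctiva after the knot is secured. Being able to insert forceps does not demonstrate enough slack.
2. Define eligibility in advance. Requiring at least 80% of pressures to fall below 20 mmHg is workable when baselines are near 10.
3. Perform weekly tonometry on all groups, in conscious animals at a set time, through week ten.
4. Review each pressure curve, remove ineligible shams, and document the removals before comparing cytokines.

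Budget extra rats, because a minority of loose loops also raise pressure. Failure rates rest on little evidence, so try the fit for five weeks or longer beforehand. Do not transfer failed shams to the tight group, since gradual and abrupt hypertension can produce different cytokine responses.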